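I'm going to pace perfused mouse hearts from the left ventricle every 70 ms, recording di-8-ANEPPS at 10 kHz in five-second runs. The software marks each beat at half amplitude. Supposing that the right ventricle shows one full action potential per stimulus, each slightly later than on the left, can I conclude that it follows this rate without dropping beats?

You're recording a thin layer with other tissue behind it, so some of the signal assigned to it may be borrowed. In this preparation, right ventricular upstrokes often finish with a slower phase, probably from the septum, making half-amplitude marks about 2 ms late. Anyone interpreting that small lag would need to inspect the upstrokes and retime them by derivative, which removes roughly half the error.

Your conclusion, though, rests on a count. The extra phase rides on the wall's own upstroke, and moving a mark by 2 ms within a 70 ms cycle neither adds nor removes a full action potential.

So yes. Leave the detection as it is, count beats against stimuli, and report one-to-one following for those runs.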